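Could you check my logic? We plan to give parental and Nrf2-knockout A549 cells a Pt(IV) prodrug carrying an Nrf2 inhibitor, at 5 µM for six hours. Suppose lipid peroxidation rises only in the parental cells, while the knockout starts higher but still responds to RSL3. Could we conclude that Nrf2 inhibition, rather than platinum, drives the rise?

Your deletion touches both the drug's target and the chemistry that switches the drug on. Whenever those overlap, an underdosed cell can pass for an insensitive one.

Pt(IV) frees its payloads only on reduction, which Nrf2 loss may slow by lowering cystine import. You would then credit Nrf2 with something platinum might be doing. The higher baseline fits either explanation, and RSL3 only excludes an assay ceiling. Findings differ between labs, so test this with your compound.

For now, you could report only that the response is absent in the knockout. Add dose-matched free cisplatin, which bypasses reduction. If it works where the prodrug fails, suspect uptake or activation. Glutathione levels won't decide, since protein cysteines can do the reducing. Instead, measure total cellular platinum in both lines, and intact prodrug and released ligand by LC-MS. Claim support for Nrf2 dependence only if uptake and release are comparable.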